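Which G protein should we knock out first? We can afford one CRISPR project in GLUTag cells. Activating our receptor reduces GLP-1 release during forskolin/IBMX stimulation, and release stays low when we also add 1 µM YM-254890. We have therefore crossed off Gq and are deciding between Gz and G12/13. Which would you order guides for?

Hold the order, because Gq is still a candidate. In GLUTag cells, YM suppresses the forskolin/IBMX response on its own. It could have removed your receptor's inhibition and substituted its own, leaving secretion low either way. Dropping to 100 nM will not cure this.

Repeat the assay with 300 nM of the protein kinase C activator PMA, whose secretory response YM does not detectably reduce. Run unstimulated, PMA-only and PMA-plus-agonist wells under both vehicle and YM, including cells lacking the receptor. Verify that YM blocks agonist-evoked calcium flux and preserves PMA-only release.

For each pretreatment, work out 100 × (release with PMA and agonist / release with PMA − 1). If YM moves that value toward zero across independent repeats, spend your money on Gq/11. If it stays put, look elsewhere, and test Gi/o with overnight pertussis toxin at 100 ng/mL before buying guides.

Inhibition can be faint under PMA. If yours disappears, try 50 mM KCl, although that alternative has less evidence behind it.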